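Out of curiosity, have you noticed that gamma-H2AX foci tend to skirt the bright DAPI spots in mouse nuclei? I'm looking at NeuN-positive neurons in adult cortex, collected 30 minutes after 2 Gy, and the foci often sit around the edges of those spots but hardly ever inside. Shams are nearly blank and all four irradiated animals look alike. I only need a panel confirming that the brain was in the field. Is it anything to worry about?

No, that's a well-described pattern and nothing to worry about. The bright DAPI spots are chromocentres, the clusters of pericentromeric heterochromatin that are especially prominent in mouse nuclei. Gamma-H2AX spreads less readily through that compact chromatin, and breaks that arise inside tend to move to the edge as the surrounding chromatin loosens, so the foci end up around the rim. With nearly blank shams and four irradiated animals that agree, you have good evidence that the cortex was in the field.

For the panel, show sham and irradiated sections from the same cortical region, with identical acquisition and display settings. A field containing a dozen or so neurons, plus an enlarged inset of one nucleus, works well. Put gamma-H2AX alone in greyscale beside the merge with NeuN and DAPI, and add scale bars. Use a single optical section for the inset, because a maximum projection can make foci above or below a chromocentre appear to lie inside it.

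Representative images should be enough for this purpose, with the dose, the 30-minute collection time and the number of animals in the legend. If you'd like a number beside them, count foci in about 50 NeuN-positive nuclei per mouse and plot one point per animal. If your claim is that the whole brain was covered, add a rostral and a caudal field, since one cortical region only speaks for that position. Otherwise, you can make the figure from what you already have.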